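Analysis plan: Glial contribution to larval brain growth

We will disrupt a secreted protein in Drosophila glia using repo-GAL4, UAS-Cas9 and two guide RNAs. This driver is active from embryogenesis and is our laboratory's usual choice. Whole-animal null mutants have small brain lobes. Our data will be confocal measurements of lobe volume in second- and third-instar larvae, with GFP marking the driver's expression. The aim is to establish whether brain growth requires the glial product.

Normal volumes alone will not answer the question. GFP shows driver activity, while unedited alleles and functional in-frame edits may leave enough secreting glia to support growth. An early driver can therefore conceal a phenotype that a later one brings out. Evidence across laboratories is mixed, so we will test our own reagents.

We will sequence the target in glia sorted at each stage and estimate p, the fraction of alleles inactivated. For this autosomal gene, treating cells as diploid, the null fraction is bounded by max(0, 2p − 1) and p. If loss is partial, we will introduce one inherited null allele.

We will also use an independent glial driver, even if it starts later, and score growth after its onset against controls carrying driver and Cas9 alone. We will report the proportion of larvae affected. Disagreement will prompt comparison of editing efficiency and expression domains.

Without verified, timely, near-complete loss, we will report "no volume defect detected in this genotype at these stages" and state that a glial requirement remains possible.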